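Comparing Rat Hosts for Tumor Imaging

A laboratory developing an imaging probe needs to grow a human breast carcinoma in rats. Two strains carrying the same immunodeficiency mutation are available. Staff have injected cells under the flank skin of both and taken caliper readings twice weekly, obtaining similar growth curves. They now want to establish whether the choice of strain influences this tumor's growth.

Flank readings answer that question only for the flank. A tumor interacts with local tissue, so its location can determine which host differences become visible. In mice, one breast line can reveal strain differences only under the skin, yet reveal a stromal gene's effect only in the mammary fat pad. The evidence is narrow and the mechanism unsettled, so check both sites in rats as follows.

1. Run a pilot at both sites to choose dose and timing and to estimate variance for group sizes. The mouse starting dose is 2.5 million cells in 100 µL of phosphate-buffered saline, which may need adjustment for rats.
2. Within each strain, randomize animals to flank or mammary fat pad, making four concurrent groups.
3. Match sex, age, cell preparation and dose. Leave out Matrigel unless engraftment requires it, since added matrix might conceal stromal differences.
4. Include a host contrast expected to affect growth, if one exists. In mice, this is NOD versus C57BL/6 in the flank. Without a rat equivalent, acknowledge that the assay's sensitivity is unconfirmed.
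5. Measure for about four weeks, within humane limits, and calculate volume as length × width²/2. Compare sites before ulceration and necrosis develop. In mice, that means around day 21, below roughly 500 mm³. Let the pilot set the rat window.
6. Model log volume against strain, site, time and their interactions, with animal as a random effect. Test the strain-by-site interaction directly, since significance at just one site does not establish that the sites differ. For histology, nest images within tumors.
7. Exponentiate the strain differences to report a volume ratio and confidence interval for each site.

Even a narrow interval around one shows only that the hosts are interchangeable for tumor size at that site, dose and time. State all three in the conclusion.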